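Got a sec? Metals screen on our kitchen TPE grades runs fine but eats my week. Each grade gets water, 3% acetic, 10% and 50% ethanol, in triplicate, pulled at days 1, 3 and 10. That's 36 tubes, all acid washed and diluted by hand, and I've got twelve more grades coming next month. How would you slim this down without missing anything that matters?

I'd run 3% acetic acid and 50% ethanol, in triplicate, pulled at day 10. That's six tubes per grade, so next month's 432 become 72 plus controls. Acid usually releases more zinc and aluminium, but some elastomers pass easily in acid and fail on lead or nickel in 50% ethanol, so judge each element by its higher result. Water and 10% ethanol generally release less, and migration generally builds with time, so those liquids and the early pulls rarely change a decision. Keep the triplicates, since they help you tell a stray contaminated tube from a bad grade.

Before switching, spend an hour checking in your existing data that one of those two day 10 results is highest, or equal within scatter, for each element. That also gives you the written justification. Which liquid wins depends on the formulation, so drop the ethanol only for grades restricted to acidic, aqueous foods.

For the handling, try single use, certified metal-free polypropylene tubes. Take five from each lot through the full soak in each liquid, and drop the acid washing if they stay below about a tenth of your tightest limit. Most ICP-MS setups will also take 3% acetic acid undiluted. Make the standards in the same acid, because carbon boosts the arsenic and selenium signals, and add internal standard online. Chalk-filled grades may still need diluting, which a bottle-top dispenser makes quick. Prepare the ethanol tubes as you do now.

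Start all twelve together on a Monday and they come out on Thursday of the following week, ready for one run with three blanks, a spike and a familiar grade as a control in each liquid. Cut spare pieces at the same time, and give fuller testing only to grades above about half a limit or with poor replicate agreement.

If any results must support a repeated use compliance claim, those grades need three successive soaks of the same piece in fresh simulant. Under EU plastics rules, you judge the third and check that migration isn't rising, which timed pulls from one soak can't show.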